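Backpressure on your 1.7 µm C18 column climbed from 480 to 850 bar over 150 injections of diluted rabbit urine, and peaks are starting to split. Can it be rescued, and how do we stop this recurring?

Possibly. Rising pressure with splitting usually means urine particulates have partly blocked the inlet frit. Rabbit urine is rich in calcium carbonate crystals, which dilution alone won't reliably remove. Adsorbed protein is the next suspect, followed by a void in the bed.

Try these in order:

1. Replace the column with a union to check that the blockage isn't in the system. Change any guard or inline filter, which may be the whole fix.
2. Disconnect the detector and flush with 95:5 water/acetonitrile containing 0.1% formic acid for 30 column volumes at about 40 °C and half your usual flow. The acid helps dissolve carbonate.
3. Ramp to 100% acetonitrile, then try isopropanol at low flow, allowing 20 column volumes each. Improvement here points to organic fouling.
4. If pressure stays high, backflush to waste at about 0.1 mL/min for a 2.1 mm column. Check the manufacturer's guidance first, because some sub-2 µm columns can lose packing when reversed.
5. Re-equilibrate and inject a standard. If peaks still split with sound fittings, replace the column, even if the pressure has recovered.

To prevent a repeat, dilute the urine in your starting mobile phase, chill it, then spin at about 15,000 g for 10 minutes and pass it through a 0.2 µm filter, checking analyte recovery once. Clarifying last catches anything that precipitates on dilution or cooling. If fouling persists, use solid-phase extraction, or precipitate with three volumes of acetonitrile, spin, dry the supernatant and reconstitute.

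Fit a 0.2 µm inline filter or guard, finish each gradient with a strong organic wash, and replace aqueous mobile phase every day or two. Log starting pressure and change the filter or guard at a 10 to 15% rise.

Before risking a new column, leave a prepared vial in the cooled autosampler overnight. Any haze or sediment means the prep still needs work.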